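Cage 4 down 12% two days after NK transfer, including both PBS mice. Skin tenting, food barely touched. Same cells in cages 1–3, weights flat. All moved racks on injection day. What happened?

Cage 4 most likely lost access to water during the rack move. The sick PBS mice and healthy cages 1–3 clear the cells, and thirsty mice stop eating.

Give them a fresh, tested bottle, gel and moistened chow now, and call the vet today. Warm subcutaneous saline, typically 0.5 to 1 mL per mouse, is usual. Check their weights against your humane endpoint, then work through these causes:

1. The water supply failed. The cage may not be docked fully, or the valve or sipper may be blocked or air-locked. Press it to confirm flow, then reseat or replace it.
2. The cage flooded or got cold. Wet bedding or an empty bottle points to a leak. Move them to a dry cage with nesting material and gentle warmth.
3. The new slot has poor ventilation or another local disturbance. Look for condensation, drafts or vibration, and move them beside the healthy cages.

Their response is the quickest test. Mice deprived of water drink immediately and regain much of the weight within a day. If they don't, or you see diarrhea or labored breathing, isolate the cage and have the vet investigate infection.

Record the episode and flag the whole cage in your analysis. After future moves, test every water source and check again the next morning.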